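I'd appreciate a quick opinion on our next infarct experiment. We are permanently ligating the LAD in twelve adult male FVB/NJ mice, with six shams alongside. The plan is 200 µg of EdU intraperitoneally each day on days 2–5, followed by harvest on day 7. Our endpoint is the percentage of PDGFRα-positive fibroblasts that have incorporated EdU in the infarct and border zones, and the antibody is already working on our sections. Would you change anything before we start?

Keep your schedule. First-week labeling misleads when the target is cardiomyocytes, whose DNA synthesis in this model appears to peak around days 12–15. You are counting fibroblasts, which proliferate most strongly during the first week, so your injections already cover the right period.

Dose on days 2–5 and harvest on day 7 as planned. In each zone, divide the EdU-positive fibroblast nuclei by all fibroblast nuclei and multiply by 100. Compare those values with matching regions of the sham hearts, using one value per mouse for each zone.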